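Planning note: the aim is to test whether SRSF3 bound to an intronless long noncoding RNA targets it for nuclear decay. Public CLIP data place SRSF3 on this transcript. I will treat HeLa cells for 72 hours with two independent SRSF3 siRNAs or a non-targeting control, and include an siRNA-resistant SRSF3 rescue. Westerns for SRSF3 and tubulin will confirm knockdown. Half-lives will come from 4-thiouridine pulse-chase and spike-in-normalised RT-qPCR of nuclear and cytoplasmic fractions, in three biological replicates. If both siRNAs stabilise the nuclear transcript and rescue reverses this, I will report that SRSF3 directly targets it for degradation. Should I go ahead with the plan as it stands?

Let's start with what the controls buy us. Two siRNAs and a resistant rescue make off-target silencing unlikely, and the non-targeting control covers transfection stress. 4-thiouridine can disturb RNA processing at high doses, but every arm receives it, and the chase separates decay from transcription. Spike-ins protect us from a shifting reference gene. A positive result would therefore show that loss of this RNA from the nucleus depends on SRSF3.

Now we ask what else 72 hours without SRSF3 does. It regulates splicing and polyadenylation of many transcripts, cross-regulates other SR proteins and supports proliferation. Three days is ample time to change the abundance or activity of nuclear exosome adaptors, or to flood them with misprocessed RNAs. Our transcript could then be stabilised without its own bound SRSF3 playing any part. Both siRNAs would reproduce that, and rescue would reverse it, because restoring SRSF3 restores its indirect effects too. The CLIP signal cannot decide the matter, since SRSF3 binds thousands of RNAs.

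SRSF3 is also an export adaptor, so slower export could look like a longer nuclear half-life. We already have both fractions, though, and summing them as cell equivalents will show whether the RNA is really lasting longer. That leaves indirect stabilisation as the alternative we cannot exclude.

To separate the two, we need to remove SRSF3 from this RNA while leaving the rest of the cell intact. We can mutate the motifs under the CLIP peaks and express wild-type and mutant transcripts from the same genomic site. Direct targeting predicts that the mutant will be more stable in normal cells and gain little further stability on knockdown.

As it stands, the plan runs a substantial risk of reporting an indirect effect as direct. We should add the binding-site mutant to the pulse-chase, confirm by crosslinked immunoprecipitation that it has lost SRSF3, and let the word "directly" depend on that result.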